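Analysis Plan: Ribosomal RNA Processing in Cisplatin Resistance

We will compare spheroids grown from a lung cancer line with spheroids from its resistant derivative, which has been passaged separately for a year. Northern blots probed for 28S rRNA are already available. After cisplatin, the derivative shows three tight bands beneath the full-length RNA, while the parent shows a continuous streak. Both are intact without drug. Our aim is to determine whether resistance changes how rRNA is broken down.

Both sets of cultures will undergo Mycoplasma PCR before any difference is attributed to resistance. Streaking is the usual chemotherapy response in clean cells, and infection acquired during separate passaging could explain the tight bands. Hybridization to a host probe does not exclude this, because infection can alter how host RNA fragments.

Any positive line will be replaced, or cured and retested, and the blots repeated. Conversion to a streak will implicate infection. This check is necessary because the effect's generality is uncertain. Only bands retained in clean spheroids will be mapped.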